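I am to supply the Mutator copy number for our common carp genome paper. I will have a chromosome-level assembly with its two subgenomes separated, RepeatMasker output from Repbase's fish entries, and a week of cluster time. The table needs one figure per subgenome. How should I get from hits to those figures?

Each hit will arrive with a name copied from whichever reference it resembles. Resemblance cannot test that name, so one mistake in a reference is repeated in everything that matches it.

My references are the Repbase consensuses, and the zebrafish ones called Mutator lack transposase support. If carp shares those repeats, I could credit it with a superfamily it doesn't have. That is only a suspicion for carp, but a higher score cutoff won't settle it.

Library labels can be wrong, so I will test families before adding up hits. I'll translate each contributing consensus in six frames and align it to the catalytic DDE domain of trusted Mutator transposases, looking for all three residues and their surrounding blocks. Only families that pass, or share termini and target site duplications with one that does, get counted. If none qualifies, both subgenomes get "none confirmed", with raw counts footnoted.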